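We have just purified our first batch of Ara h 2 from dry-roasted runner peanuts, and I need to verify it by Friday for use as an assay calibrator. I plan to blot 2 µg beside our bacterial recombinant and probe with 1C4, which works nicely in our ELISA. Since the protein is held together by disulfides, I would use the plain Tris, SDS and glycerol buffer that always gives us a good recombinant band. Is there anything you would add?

Add DTT. Without reduction, 1C4 can miss roasted-peanut Ara h 2 completely while your recombinant still gives its usual band. Neither the disulfides nor your ELISA justifies leaving it out. Put 300 mM DTT in your 4× buffer, mix one volume with three of sample, and heat at 95 °C for 10 minutes. Run unreduced portions several lanes away and stain a duplicate gel, since the evidence is only qualitative and the mechanism is unknown. An antibody-positive doublet around 16–18 kDa after reduction supports identity, even if the unreduced lane is empty.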